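Dear Mira,

A cell biologist who inhibits plasmin, and still finds the surface protein annexin A2 clipped, would naturally assume that plasmin wasn't involved. Yet on endothelial cells in serum, another protease cuts at nearly the same spot. Each covers for the other, and only blocking both keeps the protein whole. An unchanged outcome cannot acquit one contributor while another remains at work.

That brings me to your proposal.

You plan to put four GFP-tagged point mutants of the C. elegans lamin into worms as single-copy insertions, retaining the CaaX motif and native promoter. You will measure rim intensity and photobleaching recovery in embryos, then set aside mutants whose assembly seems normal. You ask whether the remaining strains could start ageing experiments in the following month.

Your mutations, like the inhibitor, attack only one contributor. The other is the farnesyl anchor attached at that motif, and the rim is your clipped protein, looking alike whichever produced it. You might set aside your most interesting strains. Such masking occurs with a fly lamin mutant. In worms I only suspect it, but it would affect both of your measurements.

Please postpone the selection and allow time for five more strains: wild type and all four mutants with the motif's cysteine changed to serine. Compare each mutant with the corresponding wild type, at matched stage and expression, for localization and recovery. If the anchor is compensating, a difference should emerge in the nonfarnesylated set. Choose strains for ageing only once you have both comparisons.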